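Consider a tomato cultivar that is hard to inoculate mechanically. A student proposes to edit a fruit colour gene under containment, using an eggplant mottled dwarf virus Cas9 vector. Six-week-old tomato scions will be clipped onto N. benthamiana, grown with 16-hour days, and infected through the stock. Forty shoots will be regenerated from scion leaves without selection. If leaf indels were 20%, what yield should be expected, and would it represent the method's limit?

Model answer. The estimate would come from one of two possible delivery arrangements, measured before a stage that may prefer some cells to others. An arrangement that looks best for transport can still infect less tissue. And where carrying the delivery agent handicaps a cell, growth depletes the very cells that were modified.

Simple multiplication gives eight edited tomatoes, but that may be too high, while treating 20% as a ceiling may undersell the method. In tobacco, edited regenerants occur at about half the leaf frequency, apparently because infected cells regenerate poorly. Tobacco also edits around three times better as rootstock than as scion, probably owing to wider infection. The evidence is sparse and neither figure is established for tomato, so four plants is only a working guess.

The student should add grafts with tomato as the rootstock, retaining leaves and buds to supply side shoots. Both sets should heal for seven days before the N. benthamiana partner is inoculated. Sequencing young, systemically infected tomato leaves should reveal which orientation to use. The student should then budget on half the better leaf frequency, and genotype the first regenerants to learn whether that discount suits tomato.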